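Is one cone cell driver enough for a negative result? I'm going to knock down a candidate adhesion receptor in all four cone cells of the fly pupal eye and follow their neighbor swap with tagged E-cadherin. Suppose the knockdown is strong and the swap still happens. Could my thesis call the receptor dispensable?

Best answer: Hibris would pass that test, yet knocking it down only in the cone cells that lose contact blocks a sizeable minority of swaps.

Put your RNAi in marked clones. For each cluster, note whether neither, one or both cells are affected in the losing pair, the gaining pair and the surrounding pigment pair. Keep those categories apart, as pooling weakens the signal. After neighboring wild-type clusters finish, compare each category's failure rate with that of clusters depleted in all six cells. Extra failures mean uniform knockdown masks an effect. Run this before writing "dispensable."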